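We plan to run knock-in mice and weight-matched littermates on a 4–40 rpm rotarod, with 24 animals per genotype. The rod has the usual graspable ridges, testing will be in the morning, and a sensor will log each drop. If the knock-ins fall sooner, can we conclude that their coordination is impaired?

Most people would ask whether the knock-ins are heavier, but your matching covers that. My concern is that one number spans two behaviours, so an advantage in either gets credited to whichever you meant to measure. A wheat leaf's underside can likewise read wetter than its top by reflectance, probably because structure affects the signal too.

On your rod, mice that can't keep pace can hang on and revolve. If controls do that longer, the knock-ins will look uncoordinated even with normal walking.

Falls alone therefore support only "reduced rotarod performance". Stopping at the first passive rotation is no cure, since it could erase a real phenotype. Record both times in every trial, and count rotations. Less time before the first rotation is consistent with impaired coordination. A gap that opens afterwards points toward grip or motivation, though you should call walking unaffected only if its confidence interval excludes a meaningful deficit.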